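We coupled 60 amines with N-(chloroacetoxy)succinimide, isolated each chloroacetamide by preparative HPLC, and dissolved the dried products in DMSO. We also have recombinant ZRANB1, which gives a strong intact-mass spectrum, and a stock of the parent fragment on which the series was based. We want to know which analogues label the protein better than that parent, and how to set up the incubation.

Work out the procedure from what reaches the protein. A coupling starts with E equivalents of ester, and converting a fraction f of the amine consumes f equivalents. At a nominal fragment concentration C, a crude mixture therefore delivers at most C × (E − f) of ester. Two equivalents and complete conversion leave up to 50 µM in a 50 µM assay.

That ester can acylate protein, which is why crude mixtures are often quenched with hydroxylamine. The quencher then enters the assay too, and some proteins, including ZRANB1, can lose their MS signal. Crude libraries consequently need a tolerance test.

These products, however, were isolated by HPLC. The excess ester has been removed, so there is nothing to quench and no hydroxylamine to test. Run the ordinary screen.

Incubate 0.5–1 µM protein with 50 µM compound for 24 hours at 4 °C, alongside DMSO and parent controls. Assuming similar ionisation, peak intensity tracks abundance, so percentage labelling is 100 × single adduct ÷ (unmodified protein + single adduct). Discard compounds that add more than once, keep those that beat the parent, and assess their selectivity separately.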